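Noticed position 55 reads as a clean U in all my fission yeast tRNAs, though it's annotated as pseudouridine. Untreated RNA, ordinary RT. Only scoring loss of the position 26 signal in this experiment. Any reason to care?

No, that's exactly what you should see. Pseudouridine pairs with A just as uridine does, so an ordinary RT reads it as a clean U. Detecting it this way takes a chemical treatment such as CMC or bisulfite, which you don't need here.

The dimethylguanosine that Trm1 makes at position 26 disrupts base pairing, so it shows up without treatment, and you can carry on scoring it as planned. Count RT stops as well as mismatches against wild type if your library captures both, since an ordinary RT often stalls there.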